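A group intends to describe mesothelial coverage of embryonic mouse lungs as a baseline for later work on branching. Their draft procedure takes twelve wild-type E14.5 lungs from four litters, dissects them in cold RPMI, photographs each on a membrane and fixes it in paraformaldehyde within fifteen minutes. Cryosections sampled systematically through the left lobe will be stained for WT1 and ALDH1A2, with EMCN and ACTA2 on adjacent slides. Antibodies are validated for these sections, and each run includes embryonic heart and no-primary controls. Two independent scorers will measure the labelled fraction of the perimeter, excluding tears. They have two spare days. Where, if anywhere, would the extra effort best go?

The mesothelium at E14.5 is a thin surface layer, so the most plausible way to misjudge its coverage is to damage it before fixation. Forceps or contact with the membrane could remove cells. However, these lungs are dissected cold and fixed within fifteen minutes, which leaves little opportunity for cells to migrate, change identity or lose their marker proteins. Tears are excluded from the measurement. Subtle abrasion remains a risk, but brief placement for a photograph gives little reason to expect enough of it to justify a separate handling experiment.

An unlabelled stretch could also reflect failed staining. The antibodies are already validated for these sections, embryonic heart supplies epicardium as a positive control in every run, and the no-primary slides reveal background. WT1 is nuclear and will naturally appear discontinuous along flattened cells, but ALDH1A2 provides a cytoplasmic signal that helps distinguish the space between nuclei from a real gap. EMCN and ACTA2 on adjacent slides locate nearby endothelium and smooth muscle. They cannot establish coexpression in individual cells, but a perimeter measurement does not require that.

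Sampling is similarly well matched to the purpose. Systematic sections avoid the selection of attractive fields, using the left lobe throughout keeps the anatomy consistent, and two independent scorers will expose ambiguous boundaries. Twelve lungs from four litters give a reasonable view of variation among embryos and some indication of variation among litters. The result will describe marker-positive coverage of one lobe at one stage, which is an adequate baseline. If the later branching work uses cultured explants, their coverage will need measuring within those experiments, since culture can alter the surface. Nothing about that possibility weakens the description of freshly fixed tissue.

Another marker, stage or imaging method would therefore broaden the project without repairing any evident weakness in it. I would run the procedure as drafted and give the two spare days back to other work.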